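Anyone making a sequencing library would assume that the primer merely starts the copying of RNA. In some libraries that capture RNA ends, however, an unmodified primer yields false tags containing its own sequence, possibly because the enzyme copies it and then jumps to another template.

Makers of imaging tracers similarly expect hot fluoride to do nothing but label their amino acid ester. The product's handedness can be scrambled as well, probably by accompanying base. The chemistry is unrelated, but each mixture runs an unplanned reaction whose product is easily accepted as the intended one.

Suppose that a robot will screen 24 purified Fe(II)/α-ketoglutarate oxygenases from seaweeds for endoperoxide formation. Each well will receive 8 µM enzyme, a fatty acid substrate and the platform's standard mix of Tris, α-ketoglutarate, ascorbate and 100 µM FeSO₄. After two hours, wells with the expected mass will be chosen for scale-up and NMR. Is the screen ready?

The unplanned reaction to suspect is between surplus Fe(II) and newly made peroxide. Its isomeric product would pass the mass filter just as a false tag passes into a library, and NMR would then suggest that none of the hits makes an endoperoxide. This probably happens in fungal enzyme assays, on slender evidence, and needs checking for seaweeds.

A primer or ester can be given bulky protection, but here the mix must change. Purify without chelators and run the main plate with no added iron, relying on copurified metal. Reserve 100 µM FeSO₄ for a duplicate plate, quench without acid, and compare retention times as well as masses. Where iron exchanges one peak for another of equal mass, scale up without it. Where an enzyme works only with iron, try loading it with metal and desalting before retesting.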